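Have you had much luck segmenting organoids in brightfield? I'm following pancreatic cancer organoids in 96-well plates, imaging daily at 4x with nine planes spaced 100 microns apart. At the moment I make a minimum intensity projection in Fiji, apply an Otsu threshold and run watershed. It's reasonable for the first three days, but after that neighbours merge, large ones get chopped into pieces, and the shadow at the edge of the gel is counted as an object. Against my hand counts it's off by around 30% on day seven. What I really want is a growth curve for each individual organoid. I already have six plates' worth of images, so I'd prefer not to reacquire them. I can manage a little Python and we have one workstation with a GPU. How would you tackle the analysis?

I'd switch to a fine-tuned Cellpose model and track its masks across days. Your existing images should be fine.

1. Align each well's days using the well edge or stationary organoids. Divide each plane by a heavily blurred copy to flatten shadows.
2. Try a focus-stacked projection, since minimum projections accumulate dark halos. Keep the stacks, as best-focus depth helps distinguish neighbours, although 100 micron spacing is too coarse for true 3D segmentation.
3. Correct 20 to 30 crops in the Cellpose GUI and train on them. Favour days five to seven, include large organoids, and leave gel edges unlabelled so it learns to ignore them.
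4. Import the label images into Fiji's TrackMate and link by overlap or position. Start with a maximum displacement of about one organoid diameter.
5. Export area over time and fit log area for growth rates. Flag sudden jumps and end tracks at true fusions, reporting how many, since dropping them biases against fast growers.

Before running all six plates, check counts and outlines in a few wells excluded from training, aiming for counts within about 10% on day seven. Treat wells, rather than organoids, as your technical replicates.

If overlaps remain troublesome, segment individual planes and keep each organoid's sharpest outline. OrganoID is also worth trying if you'd prefer segmentation and tracking in one package.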